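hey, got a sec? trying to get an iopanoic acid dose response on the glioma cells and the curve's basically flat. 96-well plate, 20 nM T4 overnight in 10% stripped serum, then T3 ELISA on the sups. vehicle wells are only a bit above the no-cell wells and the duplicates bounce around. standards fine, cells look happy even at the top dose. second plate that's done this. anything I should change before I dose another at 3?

Yes, I'd change the setup before dosing. Most likely the cells make too little T3 for the ELISA to resolve. With vehicle barely above the no-cell wells, even complete inhibition would look flat.

1. Get more T3 per mL. Serum binds most of your T4, so rinse and switch to serum-free medium with 0.1% BSA, or 1% stripped serum if they need it. Use near-confluent cells, about 75 µL per well, and 100 nM sodium selenite to support D2 synthesis. Allow 24 to 48 hours.
2. Check the ELISA background. T4 cross-reactivity or T3 contamination of the stock could account for most of your signal, so more T4 won't necessarily help. Make standards in your assay medium, and check that the kit can read around 0.1 to 0.2 nM, since 1% conversion only gives you 0.2 nM. Spin the sups and avoid edge wells to reduce scatter.
3. Consider the cells. They may have little D2, or enough D3 to destroy the T3, and iopanoic acid inhibits both. DIO2 and DIO3 qPCR would help here, and 10 µM forskolin often boosts D2.

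At 3, I'd run a small pilot instead of the full curve. Compare your current medium with the low-protein version, each at 20 and 100 nM T4, with vehicle or 100 µM iopanoic acid added 30 minutes before the T4. Use triplicates, matched DMSO and no-cell wells for each mix, plus a forskolin set if there's room. Also spike 1 nM T3 into wells with and without cells. Poor recovery in both points to the assay or adsorption, while loss only with cells suggests uptake or metabolism.

Go back to the curve once vehicle reads roughly three times background and iopanoic acid clearly lowers it. If nothing opens that window, switch to LC-MS/MS or radioiodide release in sonicates, with DIO2-transfected cells as a positive control.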